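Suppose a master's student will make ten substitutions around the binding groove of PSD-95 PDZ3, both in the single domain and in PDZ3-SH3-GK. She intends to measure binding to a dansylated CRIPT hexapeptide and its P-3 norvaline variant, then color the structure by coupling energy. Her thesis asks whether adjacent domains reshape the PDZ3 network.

These constructs give largely opposite couplings with the dansylated hexapeptide, but weaker, more similar ones with fifteen native residues.

**What should she add?** She should repeat every cycle in both constructs with the fifteen-residue peptide, then compare multidomain-minus-isolated differences, with propagated errors, across lengths.

**Would a change prove that the extra residues matter?** No. Extension also relocates the dye, and which is responsible remains unsettled.

**What belongs in her conclusion?** She should assign persistent differences to the adjacent domains for these ligands, and report the others as specific to one peptide.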